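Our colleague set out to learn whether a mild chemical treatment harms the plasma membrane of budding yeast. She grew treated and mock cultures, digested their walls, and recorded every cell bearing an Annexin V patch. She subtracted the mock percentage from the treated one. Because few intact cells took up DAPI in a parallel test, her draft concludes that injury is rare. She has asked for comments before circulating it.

Separate the patches on bud scars from the rest before counting anything. Former division sites can expose phosphatidylserine in unstressed yeast, and around half of a growing culture is scarred, so the background could run to tens of percent. Subtraction cannot rescue this when treatment alters the share of mothers or injures cells that were already positive. She should redo the work as follows.

1. Grow fresh treated and mock cultures side by side.
2. Digest with about 50 µg/ml Zymolyase 100T in buffered 1.2 M sorbitol for 60–90 minutes at room temperature. Tune the timing so that the probe gets in and scars remain recognizable.
3. Apply red Annexin V for 20 minutes, follow with Calcofluor white, and capture both channels through the full cell depth.
4. Disregard patches lying on chitin rings. Count those lying on chitin spots, because chitin also builds up at wounds. Rejecting all overlap with Calcofluor would erase real injuries.
5. Divide the number of cells with any patch outside scars by the number scored, multiply by 100, and compare cultures. Tally burst or uniformly labeled cells separately.
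6. Confirm that mock patches fall mainly on rings and that the extra patches fall on spots. The scar signal has had little independent testing, so she should measure it in her strain.

Her DAPI result also cannot show that injury is rare. Calcium-dependent repair appears to shut most wounds before enough dye enters. She should incubate undigested cells with DAPI for 15 minutes in four tubes: medium only, treatment only, 20 mM EGTA only, and treatment plus EGTA. Strong uptake confined to the last tube supports wounding with rapid resealing, and local recruitment of Pkc1-GFP to the cortex would strengthen the case.

EGTA may make cells more vulnerable, so that tube gives no exact rate for ordinary medium. Her revised draft should state the fraction exposing phosphatidylserine outside scars, without claiming to have counted every cell ever injured.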